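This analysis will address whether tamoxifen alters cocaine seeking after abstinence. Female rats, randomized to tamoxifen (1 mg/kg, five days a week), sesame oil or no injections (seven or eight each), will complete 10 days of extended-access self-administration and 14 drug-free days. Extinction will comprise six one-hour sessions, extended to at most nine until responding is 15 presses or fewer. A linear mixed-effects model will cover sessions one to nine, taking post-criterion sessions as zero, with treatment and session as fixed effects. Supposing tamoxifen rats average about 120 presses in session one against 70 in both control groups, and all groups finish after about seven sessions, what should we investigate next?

Let's follow a lever press from the rat to the fitted model. In sessions one to six, every rat is tested and every press is recorded. Presses only get left behind in sessions seven to nine, when a rat that has reached criterion receives zeros. Could that manufacture a group difference? It could inflate a late one if a group finished much earlier. But each zero replaces what would probably have been about 15 presses or fewer, and our groups finish at about the same time. The differential error is perhaps a few presses, while our gap is 50 presses in a session with no imputation at all. The zeros do understate late variance, so we should take the session-one estimate and its uncertainty from the observed sessions.

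Now let's go back to where the press comes from. It could reflect general activity rather than seeking, although that would take about a 70% rise, which should also show on the inactive lever or in locomotion. It could also reflect drug history, if tamoxifen rats took more cocaine over the ten days. That would still be an effect of the randomized treatment, but it would tell us that the effect starts during drug taking. Our existing records can address this, and the agreement between oil and uninjected controls already argues against injection stress.

So we would read this as tamoxifen increasing initial cocaine seeking after abstinence, with no evident delay in reaching the extinction criterion. After checking intake and inactive presses, we should ask when it acts, by giving tamoxifen only during self-administration or only during abstinence in intake-matched rats. Testing on abstinence days one and fourteen would separate greater incubation from higher seeking throughout. Then, because tamoxifen can both block and activate estrogen receptors, we can track estrous cycles and compare ovariectomized rats with and without estradiol replacement.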